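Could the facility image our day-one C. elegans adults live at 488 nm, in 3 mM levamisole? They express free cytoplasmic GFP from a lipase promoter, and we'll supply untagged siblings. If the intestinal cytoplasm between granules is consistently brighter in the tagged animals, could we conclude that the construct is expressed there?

Keeping specimens alive amid troublesome background can be needless, since firmly retained signals often outlast lethal processing. In worms, a brief 95°C water fixation nearly removes gut autofluorescence, and membrane-anchored reporters generally come through intact.

That benefit depends on where the reporter is held, however, and your GFP is attached to nothing. Soluble reporters turn dim or disorganised with heat, so you would be damaging the signal you came to measure.

Live imaging is the right choice. We'll photograph both groups on one day at identical settings and measure granule-free cytoplasm. A consistent excess over the untagged siblings would support intestinal expression of your construct.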